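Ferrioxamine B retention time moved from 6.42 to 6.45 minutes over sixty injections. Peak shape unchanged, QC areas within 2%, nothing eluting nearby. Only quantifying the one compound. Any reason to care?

No. A shift of 0.03 minutes is about two seconds, or 0.5%, which is ordinary over sixty injections and easily explained by small changes in column temperature or mobile phase composition. With stable peak shape, QC areas within 2% and no neighbouring peaks, your quantification is fine.

Just make sure the peak sits comfortably inside the software's retention window, for which 0.2 minutes either side is usually plenty, and carry on.

I'd only look again if the drift grew beyond about 0.1 minutes or your method's own limit, or came with tailing, pressure changes or failing QCs. In that case, start with fresh mobile phase and a check for leaks.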